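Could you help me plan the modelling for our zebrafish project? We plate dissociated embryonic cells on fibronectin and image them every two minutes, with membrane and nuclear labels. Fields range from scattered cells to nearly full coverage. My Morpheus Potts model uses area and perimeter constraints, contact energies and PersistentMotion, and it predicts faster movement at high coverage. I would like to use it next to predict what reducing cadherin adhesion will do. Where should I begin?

Begin by finding out whether that speed-up survives when cells are forced to stay in one piece. Your constraints allow a propelled cell to separate into islands of pixels and travel through its neighbours. Its centroid looks normal, so an adhesion sweep could end up measuring how easily cells fall apart.

1. Watch your highest-coverage runs with a different colour for each cell. Count connected components per cell, treating periodic edges as joined, and graph the fragmented fraction against density.
2. Turn on ConnectivityConstraint and redo the full series with otherwise identical settings. This is the decisive test, and the slope may change sign.
3. Compare lone simulated cells with your sparse movies, since rejected moves can alter motility. Recalibrate if necessary, then repeat over reasonable propulsion strengths and contact energies. There is no established safe range.
4. Discard the prediction if it disappears together with the fragments. If it holds, drop ingredients singly to identify its source.
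5. Compare the intact model with your recordings at each field's observed density. Exclude equilibration and sample displacement about every 50 Monte Carlo steps to suppress jitter.
6. From unit movement directions e, obtain C(τ) = ⟨e(t)·e(t+τ)⟩. Fit φ·exp(−τ/τp) at positive lags and inspect the result. Both speed and persistence time τp should follow your measured trends. Speed rising alone is a warning. Check clustering and neighbour alignment too, although streams by themselves prove little.
7. If the match fails, use your membrane channel to choose additions. Pseudopods that pull and adhere at their tips can raise both speed and persistence, but support is qualitative and limited to one cluster-forming line, so look for them in your cells first.

After that, vary adhesion. A good match will show that your mechanism is sufficient, while ruling out secreted signals will still take bench work.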